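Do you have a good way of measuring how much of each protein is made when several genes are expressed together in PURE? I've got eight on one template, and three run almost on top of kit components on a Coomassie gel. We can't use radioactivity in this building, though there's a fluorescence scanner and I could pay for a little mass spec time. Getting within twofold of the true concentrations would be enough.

I'd label the products with BODIPY-lysine tRNA, sold as FluoroTect GreenLys, and use your scanner. Only newly made protein is labelled, so the overlapping kit components disappear, and twofold accuracy is realistic with a calibration.

1. Add about 0.5 to 1 µl of labelled tRNA per 12.5 µl reaction. Run a no-template control and an unlabelled reaction alongside.
2. After expression, treat with RNase A at about 0.1 mg/ml for 15 minutes at 37 °C, because leftover charged tRNA gives bands that can hide small proteins.
3. Heat in sample buffer at 65 to 70 °C for three minutes, run two or three loadings on a gradient gel, and scan it unstained with 488 nm excitation and a fluorescein filter, avoiding saturation.
4. Divide each background-subtracted band intensity by that protein's lysine count to get relative molar amounts.
5. Stain the same gel with Coomassie and quantify two or three of your five unobstructed products against BSA standards of about 50 to 1,000 ng on that gel. Convert to moles and use their fluorescence per lysine to calibrate the rest. If those calibrators agree within twofold, that is good evidence the method is adequate.

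The main bias is that the labelled tRNA gets used up, so proteins made late can be underrepresented. Comparing Coomassie and fluorescence ratios across all five clear bands should reveal this. Proteins with very few lysines will also be less reliable. If any band's identity is uncertain, express that gene alone as a marker.

Use mass spec if your products overlap one another or the calibrators disagree. A tryptic digest of the unlabelled reaction, spiked with a known amount of standard protein and analysed by Top3 or iBAQ, gives roughly twofold estimates, while heavy peptide standards do better at greater cost. Truncated products count toward those totals, so keep the gel as your check on full-length protein.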